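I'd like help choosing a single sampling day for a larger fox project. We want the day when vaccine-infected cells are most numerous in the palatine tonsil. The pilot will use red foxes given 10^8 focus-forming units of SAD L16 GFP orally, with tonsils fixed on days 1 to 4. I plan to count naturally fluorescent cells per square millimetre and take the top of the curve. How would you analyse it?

Check what the curve counts before taking its peak. Some cells in this tissue carry rabies nucleoprotein (N) without detectable GFP. Images suggest a swing toward N on days 2 and 3, of unmeasured size, so a green curve might peak too early. You'll need to see what day 4 does.

1. Immunostain N, find candidates by it, and log GFP for each. Keep both, since N isn't yet known to count more accurately.
2. Hold imaging settings constant across all four days and uninfected controls, and threshold on the controls.
3. Draw daily curves for N-positive density, GFP-positive density and the proportion of N-positive cells without GFP.
4. If that proportion is sizeable or rising, use cell-type markers. Antigen in phagocytes or dead remnants could make the N peak misleadingly late.

Where N-only cells stay uncommon, take the GFP peak. Otherwise, include those that are intact epithelial cells with inclusions, which have been infected even if replication has ended, report phagocytes and debris separately, and choose your day from that N curve.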